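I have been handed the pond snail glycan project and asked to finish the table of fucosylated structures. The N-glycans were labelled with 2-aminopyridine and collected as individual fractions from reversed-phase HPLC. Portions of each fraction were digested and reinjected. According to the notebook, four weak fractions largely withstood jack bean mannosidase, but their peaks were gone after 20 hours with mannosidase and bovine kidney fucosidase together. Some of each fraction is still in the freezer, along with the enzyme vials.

A peak withstands mannosidase when something blocks its mannose arms, and it disappears when anything in the tube lifts the block. Terminal GlcNAc is such a block, and core fucose is not. Kidney fucosidase can include up to about 0.2% β-N-acetylglucosaminidase. With so little substrate and 20 hours to work, that could be enough to uncap these glycans, after which mannosidase would cut them back. Collecting fractions on a different column changes none of this. If I copy all four into the table, I may be listing hybrid or truncated complex glycans that have no fucose.

I will start by reading both enzyme certificates and adding the substrates of any listed side activities to my candidates.

Next comes the work that decides the matter. I will reserve some of each fraction for mass spectrometry and split the rest four ways, for no enzyme, glucosaminidase, mannosidase and fucosidase. Movement with glucosaminidase, together with resistance to mannosidase, will tell me there is terminal GlcNAc. I must follow the products against standards with my own label on this column, because the familiar 2-AB HILIC positions do not apply.

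Then I will fit compositions to the undigested masses, allowing for the label and adduct. Fucose accounts for 146.06 Da and GlcNAc for 203.08 Da. A glycan might have both, and fucose confirmed by mass stands whatever else was in the vial. Linkage questions can wait until then.

I should remember that the contamination explanation is an inference and that preparations vary. I will expose a GlcNAc-terminated standard without fucose to this vial, copying the notebook's amount, dose and time. If it loses GlcNAc, I will switch to recombinant fucosidase or find a shorter incubation that still cleaves a fucosylated standard.

For now I am marking all four as mannosidase-resistant with fucose unconfirmed. They stay out of the total, and their abundances come from the original undigested run.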